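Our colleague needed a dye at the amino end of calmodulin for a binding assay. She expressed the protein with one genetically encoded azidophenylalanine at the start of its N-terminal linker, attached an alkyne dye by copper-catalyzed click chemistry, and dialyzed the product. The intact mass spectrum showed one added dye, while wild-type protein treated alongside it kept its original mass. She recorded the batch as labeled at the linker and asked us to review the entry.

Her entry is sound. One added mass leaves the position in doubt when a reagent must choose among a protein's natural groups, as a 2-pyridinecarboxaldehyde does. Its selectivity and stability vary with the protein, so several reagents should be compared first. Here, however, the dye reacts with an azide whose position was fixed by the gene, and the resulting triazole is stable. The unchanged wild-type protein supports that reading. She needs no reagent screen or site mapping, and can measure the concentration and dye-to-protein ratio and begin her assay.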